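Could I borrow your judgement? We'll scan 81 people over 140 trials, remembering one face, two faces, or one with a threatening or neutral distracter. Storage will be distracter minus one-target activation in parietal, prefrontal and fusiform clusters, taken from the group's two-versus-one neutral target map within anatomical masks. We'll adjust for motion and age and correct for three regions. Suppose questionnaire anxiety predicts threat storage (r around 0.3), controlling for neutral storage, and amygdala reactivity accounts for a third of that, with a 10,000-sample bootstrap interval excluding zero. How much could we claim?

The method rests on these regions responding more when two faces are held than when one is. If someone told to remember one face shows extra activity there when a distracter is present, that suggests the distracter is taking up memory resources. Controlling for neutral storage then asks whether anxiety relates to threat beyond general distractibility.

I pause over the clusters coming from the same data, particularly as the selection and storage contrasts share the one-target baseline. Choosing voxels where that baseline happened to be low could nudge average storage upward. But your claim concerns differences between people. To inflate that, the selection would need to favour voxels whose noise tracks anxiety or amygdala reactivity, and a group-average load map uses neither. A common upward shift leaves a correlation unchanged, each person contributes only about one eighty-first of the map, and your neutral covariate shares the same baseline. So the selection won't manufacture either the association or the mediation.

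As for strength, r of 0.3 in 81 people gives a p of roughly 0.007, or about 0.02 after correcting for three regions. That is about 9% of the remaining variance, with a rough 95% interval for r of 0.1 to 0.5. The bootstrap interval supports an indirect path, though the figure of a third will be imprecise, being a ratio of two estimates.

You could therefore claim that more anxious people show greater unnecessary storage of threatening faces, as indexed by activity in whichever load-sensitive regions survive correction, beyond neutral storage, age and motion. You could add that amygdala reactivity statistically mediates part of that association, roughly a third. Word it as an association, as for any individual-differences study, and I'd be comfortable making that the main finding.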